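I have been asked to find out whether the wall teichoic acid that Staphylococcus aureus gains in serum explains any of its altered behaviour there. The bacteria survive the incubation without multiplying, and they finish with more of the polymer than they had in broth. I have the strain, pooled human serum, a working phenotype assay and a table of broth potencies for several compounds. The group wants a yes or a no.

The usual approach is to add one pathway inhibitor at many times its broth MIC and assume the polymer stays put. The flaw is that neither broth potency nor a pathway diagram establishes activity in non-dividing cells in serum. The export inhibitor targocil can leave D-alanylated teichoic acid elevated even at 128 µg/ml, which could hand me a false "no".

I therefore need to compare steps and measure the product. Beside targocil, I will run two TarO inhibitors separately throughout the incubation: tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. These can stop the rise, though tunicamycin alone would be ambiguous because it can also hit peptidoglycan synthesis.

After confirming survival by plating, I will extract equal cell numbers and measure polymer by native PAGE with alcian blue, and D-alanine enzymatically. My criterion is (inhibitor − broth)/(serum − broth) near zero for both. Any treatment that misses it gets adjusted before I read its phenotype.

Support for this drug ranking is limited, so I will recheck it whenever the strain or medium changes.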